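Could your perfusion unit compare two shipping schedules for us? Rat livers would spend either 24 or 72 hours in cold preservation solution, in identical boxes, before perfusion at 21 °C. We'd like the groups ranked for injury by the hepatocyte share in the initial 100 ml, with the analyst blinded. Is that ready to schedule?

Your comparison rests on whatever washes out first. Heavier damage needn't put more into that portion, since it may destroy the material you count or postpone its release.

Which of those happens in liver is uncertain, but the consequence for your schedules is predictable. The 72-hour shipment should show only about an eighth of the hepatocyte share of the 24-hour one, and you would pick the more harmful route.

The most injured livers shed intact hepatocytes later, so we should grade from the full recirculation. With your agreement, we'll set aside the initial 100 ml, recirculate about 400 ml for three hours at matched pressure limits, and sample the mixed perfusate ahead of any flush. We'll spin and stain within an hour, then give you shares and absolute counts for each group.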